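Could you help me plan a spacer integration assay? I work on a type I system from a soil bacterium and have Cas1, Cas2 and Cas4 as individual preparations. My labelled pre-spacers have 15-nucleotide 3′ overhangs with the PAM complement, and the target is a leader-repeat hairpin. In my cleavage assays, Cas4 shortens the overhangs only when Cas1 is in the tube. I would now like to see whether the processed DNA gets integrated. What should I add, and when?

Put the proteins together from the beginning, as you normally would for a system like yours. Giving Cas4 a head start is useful with separately purified type V-A proteins, where Cas1 can switch the nuclease off and leave the DNA untrimmed. Your Cas4 cuts only in the presence of Cas1, so an incubation on its own would accomplish nothing.

Preincubate Cas4, Cas1 and Cas2 in the buffer that already supports your cleavage, keeping the concentrations and temperature that work there. Add the pre-spacer and hairpin, and take samples over an hour or so. Stop each with EDTA and proteinase K, then look on a denaturing gel for trimmed intermediates and longer integration products.

Alongside, run a reaction lacking Cas4, one with a catalytic Cas4 mutant and one lacking target. Also give a pre-trimmed duplex to Cas1 and Cas2, which will tell you whether the integrase works independently of processing. Once you have product, sequence the junctions before saying that the PAM was removed or that insertion has a preferred orientation.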